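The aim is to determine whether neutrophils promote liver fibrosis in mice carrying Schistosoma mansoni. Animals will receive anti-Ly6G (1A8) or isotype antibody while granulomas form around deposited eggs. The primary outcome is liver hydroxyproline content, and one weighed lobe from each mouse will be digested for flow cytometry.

Attribution to neutrophils will depend on eosinophil counts. These granulomas are eosinophil-rich, and 1A8 can remove Ly6G-bearing eosinophils in inflamed lung, although this is less established in liver.

We will count both populations without using Ly6G and calculate percent loss as 100 × (1 − treated count / isotype count). An eosinophil decline will trigger a separately controlled anti-CCR3 arm, which must deplete eosinophils at least equally and spare neutrophils. If only 1A8 reduces fibrosis, we will infer a neutrophil contribution. If both do, we will report that contribution as unresolved.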